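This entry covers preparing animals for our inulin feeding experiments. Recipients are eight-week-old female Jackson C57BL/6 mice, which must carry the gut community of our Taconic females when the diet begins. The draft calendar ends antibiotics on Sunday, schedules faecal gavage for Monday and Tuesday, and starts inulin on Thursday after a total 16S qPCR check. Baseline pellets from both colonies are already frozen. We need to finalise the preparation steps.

Only three days separate the first gavage from the diet, yet faecal or caecal inocula need about a week. Co-housing takes about a day, so use it here.

1. Supply water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days to deplete residents. Follow with one day of plain water to reduce carryover.
2. On Monday, pair every recipient with her own untreated, age-matched Taconic female. Use fresh cages and autoclaved supplies to limit stray bacteria.
3. Sequence pellets from Tuesday, Thursday and each following week, looking for Taconic variants replacing Jackson ones. The qPCR cannot establish this, since totals rebound even without transfer.
4. Sample both untreated colonies and antibiotics-only mice to distinguish engraftment from regrowth.
5. Start inulin on Thursday. Treat donors identically across groups, because those staying share the diet, and separation before two weeks is untested.
6. Pilot every transfer direction for four weeks. Despite antibiotics, reversing a successful gavage transfer can fail, and nobody should assume pairing will rescue it.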